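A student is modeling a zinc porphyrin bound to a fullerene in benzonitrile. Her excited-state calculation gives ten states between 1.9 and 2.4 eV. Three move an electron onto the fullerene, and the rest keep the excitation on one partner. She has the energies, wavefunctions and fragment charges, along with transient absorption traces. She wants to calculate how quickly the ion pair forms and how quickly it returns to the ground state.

Put the ground state and all the low-lying excited states into a single multistate fragment charge difference (FCD) calculation.

**1. Why include the ground state when it lies so far below the others?**

The charge-transfer (CT) states can mix with neighboring local excitations, contaminating the off-diagonal element of Δq, the donor-minus-acceptor charge matrix. The two-state formula multiplies that error by the gap:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Recombination couplings can come out 30 to 100 times too large, even for fairly pure CT states, inflating those rates by three to four orders of magnitude. Separation couplings tend to shift by at most about threefold, up or down.

**2. How should she obtain the rates?**

She should compute the states with an optimally tuned range-separated functional and build Δq over the ground state and all low-lying local and CT states, including bright ones. She then diagonalizes Δq and sorts its eigenvectors into neutral and CT blocks, with eigenvalues near 0 and ±2. Next she transforms the adiabatic Hamiltonian into that basis and rediagonalizes within each block. The elements between blocks are the couplings, and she adds higher states until they settle.

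Driving forces should come from relaxed geometries with state-specific solvation, since linear-response solvation can leave CT energies too high. Finally, she combines Marcus–Levich–Jortner rates for every channel with internal conversion in a kinetic model.

**3. Could she just divide the two-state recombination couplings by 50?**

No. One coupling may collapse while another of similar purity holds. The rough sizes also rest on limited evidence, and findings differ between labs. She should compare both treatments for her own complex and test the kinetics against her traces. Agreement gives only indirect support, because inverted-region rates also depend strongly on driving force and reorganization energy.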